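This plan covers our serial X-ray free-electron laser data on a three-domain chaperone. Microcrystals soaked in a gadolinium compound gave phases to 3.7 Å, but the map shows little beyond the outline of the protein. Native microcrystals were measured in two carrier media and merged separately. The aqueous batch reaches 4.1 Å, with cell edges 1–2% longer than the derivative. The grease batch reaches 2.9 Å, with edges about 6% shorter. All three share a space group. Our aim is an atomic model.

The aqueous batch will be our first partner for cross-crystal averaging, because its cell is closest. Averaging needs matching density inside the mask. The grease batch has lost about a sixth of its volume, which may have moved the domains in ways that one rigid operator cannot follow.

1. Resolve any indexing ambiguity consistently across batches. Check the aqueous data by I/σ and half-set agreement.
2. Density-modify the derivative map, place tentative helices and mask them.
3. Run DMMULTI with the aqueous amplitudes and sigmas, refining from a near-identity operator. Look for better connectivity and recognisable domains, without expecting side chains.
4. Cut out each domain's averaged density and use it as a separate molecular-replacement model against the 2.9 Å data. Suspect an internal hinge if one searches poorly.
5. Check that the placed domains adjoin, combine their phases, and build only if all become interpretable. Confirm with Rfree.

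This order rests on limited evidence, so the percentages are not thresholds. Comparing the domain placements between cells will show whether they really moved.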